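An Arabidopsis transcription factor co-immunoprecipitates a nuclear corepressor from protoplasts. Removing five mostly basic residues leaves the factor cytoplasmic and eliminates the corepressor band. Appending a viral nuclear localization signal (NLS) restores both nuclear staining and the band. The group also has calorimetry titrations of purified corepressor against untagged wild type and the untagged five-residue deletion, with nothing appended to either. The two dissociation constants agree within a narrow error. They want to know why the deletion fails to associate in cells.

The usual approach is to attribute the loss to import whenever an added NLS restores association. Its flaw is that the addition supplies a basic patch along with transport, and that patch might replace the deleted one in binding. We can work out whether this matters here from what produces a band.

1. Given comparable expression and recovery, a band generally requires that the proteins meet and that they hold together. Wild type satisfies both conditions.

2. The deletion is cytoplasmic, so it fails the first condition. Its empty lane therefore tells us nothing about the second.

3. The NLS fusion satisfies both conditions. Either the remaining protein binds unaided, or it binds with help from the appended residues. Both explanations predict the same blot, wherever the signal is attached.

4. If the evidence ended there, the binding role would be unresolved. We would need to alter the native motif while preserving import, by substituting the tolerant third residue of its four-residue core, and then repeat the imaging and immunoprecipitation.

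5. The two explanations do differ, however, for a protein that meets its partner while carrying neither basic motif. Unaided binding predicts normal affinity, whereas dependence on a basic patch predicts weaker affinity.

6. The calorimetry tests exactly that protein. There is no nuclear envelope in the instrument, nothing was appended to the deletion, and its affinity matches that of wild type. There is thus no binding defect for the viral signal to conceal.

The ordinary interpretation follows. Present the images to show that the motif is required for nuclear localization, the titrations to show that it is dispensable for binding, and the rescue to show that returning the protein to the nucleus restores the complex. Conclude that the deletion loses association in protoplasts because it is in the wrong compartment. Point mutants are unnecessary for that conclusion.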